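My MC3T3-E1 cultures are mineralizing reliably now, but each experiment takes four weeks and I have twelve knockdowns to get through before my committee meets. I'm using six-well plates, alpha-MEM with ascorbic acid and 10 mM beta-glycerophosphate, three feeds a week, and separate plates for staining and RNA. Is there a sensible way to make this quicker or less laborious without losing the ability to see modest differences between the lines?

Yes, the biggest saving is to run all twelve knockdowns together in 24-well plates, with three independent runs started a week apart. That gives you the whole dataset in about six weeks. Use four staining wells per line, put the non-targeting control on every plate and vary the positions between runs. Smaller 96-well plates save more medium, but edge effects and peeling can hide modest differences.

Seed at about 40,000 to 50,000 cells per cm² so that the cultures are confluent within a day or two, then induce them together. This also reduces the influence of different growth rates. Replace ascorbic acid with 50 µg/mL ascorbate-2-phosphate, which is much more stable, and feed twice weekly with 1 mL per well using a repeating pipette. Include a few control wells on your old regimen in the first run, and return to three feeds if the medium yellows.

You can probably harvest earlier too. Stain spare control wells at days 14, 18 and 21, and stop when mineral is clear but still increasing, since slower lines can catch up by the plateau. Extract the alizarin red with 10% cetylpyridinium chloride and read at 562 nm. Analyze each line against its own plate's control, treating runs as your replicates.

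For RNA, take one timepoint around day 7 to 10, freeze the lysates, confirm knockdown in all lines and save the full marker panel for the interesting ones. If time gets very tight, alkaline phosphatase activity at day 7 helps you prioritize, though it will miss defects specific to mineral deposition. I wouldn't add BMP-2 or extra phosphate for speed, because either could mask the differences you're looking for.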